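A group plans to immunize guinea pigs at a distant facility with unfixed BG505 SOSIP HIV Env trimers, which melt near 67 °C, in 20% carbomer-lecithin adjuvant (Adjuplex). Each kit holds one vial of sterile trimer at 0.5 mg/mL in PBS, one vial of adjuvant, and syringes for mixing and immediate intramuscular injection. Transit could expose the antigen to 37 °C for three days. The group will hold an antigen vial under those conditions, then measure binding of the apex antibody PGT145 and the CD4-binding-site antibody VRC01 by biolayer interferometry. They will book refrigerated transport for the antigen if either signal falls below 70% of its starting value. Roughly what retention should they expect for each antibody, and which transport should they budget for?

The antigen travels in its own vial, so what matters is how sterile trimer fares in PBS for 72 hours, thirty degrees below its melting temperature. Carbomer and lecithin might disturb an unfixed trimer, but they meet it only just before injection, and refrigerated transport would not change that encounter.

A melting point is not a shelf life, though it allows a rough estimate. Suppose unfolding takes a few minutes near 67 °C. Large cooperative proteins typically unfold far more slowly as they cool, and even a thirtyfold slowing per ten degrees would stretch that to months at 37 °C. Three days would then cost a few percent. Falling below 70% would require a half-life shorter than about six days.

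Subtler damage could outrun global unfolding. PGT145 needs a closed trimer apex, so it would notice opening or dissociation that VRC01 largely tolerates. However, BG505 SOSIP strongly favours the closed state, and brief opening should reverse without CD4 present to trap it. Deamidation will affect some susceptible sites over three days, but probably too few within either epitope to matter.

Aggregation should be slow for such a heavily glycosylated protein at this concentration. Vial walls adsorb a fraction of a microgram per square centimetre, against 500 micrograms in each millilitre, so that loss is negligible. Sterility removes microbial growth as a concern. The likeliest source of an apparent drop is the assay itself, where sensor loading and evaporation can shift signals by around ten percent, still well short of the cutoff.

I would expect roughly 90 to 100% retention for PGT145 and 95 to 100% for VRC01, and would budget for ambient transport. In the planned test, run the warmed sample beside an unwarmed aliquot at a concentration that does not saturate the sensors. These figures are forecasts, but I would put the chance of both antibodies clearing 70% at better than nine in ten.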